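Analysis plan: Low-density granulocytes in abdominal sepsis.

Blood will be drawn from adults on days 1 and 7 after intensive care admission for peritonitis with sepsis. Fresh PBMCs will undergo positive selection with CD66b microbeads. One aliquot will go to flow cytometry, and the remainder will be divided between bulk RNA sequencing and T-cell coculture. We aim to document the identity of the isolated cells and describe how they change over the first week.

Every product should be reported as separate granulocytic and monocytic percentages, with CD14 staining mandatory. Selection in sepsis can recover both CD66b-high CD14⁻CD15⁺ granulocytic cells and CD66b-low CD14⁺CD15⁻ monocytic cells. Overall CD66b purity counts both, so it could stay constant while a changing mixture creates apparent changes in granulocyte biology.

**Staining.** We will stain the starting PBMCs and the product for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR at both visits.

**Gating.** Live singlets, including those with monocyte scatter, will be displayed as CD66b against CD14. Fluorescence-minus-one controls will define positivity, and the observed populations will define low and high. CD15 will be supportive only, because it can resolve these subsets poorly in sepsis. Double-positive events will be imaged to look for monocyte–neutrophil aggregates.

**Expression.** With monocytic fraction f and relative RNA yield per cell r, the monocytic share of RNA is fr/(fr + 1 − f). Monocytes generally yield more RNA than mature neutrophils, and illustrative values of f = 0.15 and r = 4 give about 41%. We will plot VCAN and CSF1R against f and fit the paired comparison of days with and without adjustment for f. Differences that disappear will be flagged as possibly compositional.

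**Attribution.** Claims specific to granulocytes will require sorted CD66b-high CD14⁻ cells, or CD14 depletion before selection followed by repeat cytometry. Suppression by an unsorted product will not be assigned to either subset.

**Naming.** Samples will be called "CD66b⁺ cells enriched from PBMCs," followed by both percentages. Granulocytic cells may be described as resembling PMN-MDSCs, and HLA-DR-low monocytic cells as resembling M-MDSCs. The unqualified term myeloid-derived suppressor cell (MDSC) will require demonstrated T-cell suppression.

**Uncertainty.** Evidence for the mixture is narrow, and its frequency and mechanism are unsettled. We will therefore assume no default fraction, and will state that any unmeasured sample may contain both populations.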